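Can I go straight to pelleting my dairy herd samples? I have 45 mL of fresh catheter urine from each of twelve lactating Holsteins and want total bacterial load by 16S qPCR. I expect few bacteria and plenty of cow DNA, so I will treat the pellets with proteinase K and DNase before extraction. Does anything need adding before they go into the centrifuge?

Most people would simply spin the samples, and that is right here. Pretreatment matters in raw milk, where casein packs into a clot with the cells. In milk workflows with host depletion, adding EDTA before centrifugation prevents that clot and can give three- to fourfold more 16S signal than treating the pellet afterward. Your cows are lactating, but you collected urine, which has no casein micelles to disperse. Pellet the cells as planned, continue with depletion and extraction, and read your qPCR against blanks carried through the same steps.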